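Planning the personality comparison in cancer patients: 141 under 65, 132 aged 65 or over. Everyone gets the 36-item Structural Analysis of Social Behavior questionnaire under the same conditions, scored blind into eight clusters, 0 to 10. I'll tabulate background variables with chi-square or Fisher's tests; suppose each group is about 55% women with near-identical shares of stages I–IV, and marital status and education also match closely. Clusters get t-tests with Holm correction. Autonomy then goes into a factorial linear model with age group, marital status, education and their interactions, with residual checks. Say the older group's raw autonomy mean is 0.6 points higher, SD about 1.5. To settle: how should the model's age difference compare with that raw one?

Your 0.6 points begins as questionnaire answers, collected under the same conditions and scored the same way in both groups. Those scores feed both the t-test and the model, so nothing is lost between them provided the same patients enter both. Holm correction changes the p-value but leaves the difference untouched. The raw standard error is about 0.18, giving a 95% interval of roughly 0.24 to 0.96.

The model could next reassign part of that difference to marital status or education. It can only move an appreciable amount if those variables both predict autonomy and differ between the age groups. Yours match closely, so they may absorb some residual variation but should take almost none of the age difference.

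Sex and tumour stage are left behind at this step, which raises the question of whether their effects are hiding in the age term. The same arithmetic applies. Even if sex shifted autonomy by a full point, a three-percentage-point imbalance would contribute only 0.03. Explaining 0.6 would require a large imbalance as well as a strong effect, and both sex and stage are nearly identically distributed. Their omission should make no material difference.

The last step is reading the number from the output. With interactions and reference coding, the coefficient labelled age describes only the reference marital and education category, while an equally weighted average can give tiny cells too much influence. The comparable quantity is the age contrast averaged over your sample's actual marital and education distribution.

That adjusted difference should be very close to the raw one, with the older group about 0.6 points higher, or 0.4 standard deviations. Its standard error should be similar, or slightly smaller if the covariates explain some variation, and the difference should remain statistically clear. Adding sex and stage would be expected to leave it essentially unchanged.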